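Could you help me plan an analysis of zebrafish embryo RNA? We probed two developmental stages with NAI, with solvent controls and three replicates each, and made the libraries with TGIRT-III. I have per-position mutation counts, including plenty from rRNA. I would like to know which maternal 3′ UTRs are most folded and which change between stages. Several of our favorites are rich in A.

Those favorites could look folded simply because of their composition. Adenine is usually a strong SHAPE responder, but with your reagent and enzyme I would provisionally expect it to be the weakest. That expectation has narrow support, so measure it in your embryos.

First, require 1,000 reads per position in both treated and control libraries, and subtract control rates from treated rates. For every stage and replicate, divide adenine's mean increase by that of the remaining bases before any scaling.

Next, look at exposed, unpaired rRNA positions. If adenines are faint even there, suspect the measurement. Try scaling each base separately if paired and unpaired adenines remain distinguishable. Otherwise, leave adenines unconstrained during folding, since scaling would magnify noise. These are unproven precautions, so adopt one only if the rRNA model improves.

Finally, compare UTRs in 50-nucleotide windows, then repeat without adenines, because averaging preserves composition bias. For developmental changes, take log2 reactivity ratios between stages at matching positions and smooth over 10 nucleotides. Call a favorite folded only if its other bases agree.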